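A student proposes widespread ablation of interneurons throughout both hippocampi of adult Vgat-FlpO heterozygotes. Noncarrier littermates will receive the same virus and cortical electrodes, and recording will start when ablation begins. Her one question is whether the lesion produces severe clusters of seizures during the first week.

**1. When do background seizures mislead researchers using this line?**

They mislead when lasting epilepsy is credited to ablation. Roughly half the carriers in an affected colony seize after the operation even with no cells removed.

**2. Could they account for the outcome she is seeking?**

No. She is measuring severe first-week clusters after widespread bilateral ablation, and these far exceed the background in either genotype.

**3. Which controls does she need?**

Her ordinary littermates suffice. She should record both groups over the same week and compare cluster frequency and severity as proposed.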